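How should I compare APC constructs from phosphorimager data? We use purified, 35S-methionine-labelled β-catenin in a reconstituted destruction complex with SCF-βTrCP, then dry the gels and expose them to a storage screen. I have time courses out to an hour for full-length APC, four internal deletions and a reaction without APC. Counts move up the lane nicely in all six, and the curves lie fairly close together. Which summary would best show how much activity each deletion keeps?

Change the reaction before choosing a summary. Your curves are probably close because uninhibited kinases on AXIN1 already send much of the β-catenin to the ligase, leaving APC little to add. Curve fitting cannot create that missing room.

The remedy is a submaximal dose of the GSK3 inhibitor CHIR-99021 in all six reactions. Reactions containing active APC tolerate it better, so the gap grows, to something like sixfold for full-length protein.

First, set up 1 µM phosphatase-treated β-catenin including your tracer, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC where required, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. The inhibitor goes in before you initiate with 5 mM ATP.

Second, calibrate using only full-length APC and no APC. Span 0 to 20 µM with identical DMSO, and withdraw samples at 15, 30 and 60 minutes.

Third, box everything above the di-ubiquitylated band and divide by whole-lane counts to get f. Don't box only the top of the smear, because APC spreads shorter chains over more molecules.

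Fourth, select the dose and time with the greatest f(full length)/f(no APC), provided the denominator clears screen background and unmodified substrate is still visible. Look near 5 µM and 30 minutes. Support for that precise setting is limited, which is why you calibrate. The drug is ATP-competitive, so recalibrate if you alter ATP or kinase concentrations.

Fifth, run the entire set at that one dose on three separate occasions, and quote [f(deletion) − f(no APC)]/[f(full length) − f(no APC)]. Accept ties.

Finally, recheck the order at an hour, and immunoblot the phosphodegron to see that it agrees. Use catalytically dead GSK3β as your negative, because this much drug leaves substantial activity.

Using less kinase or sampling much earlier might also separate your curves, but both are unproven for this readout. Remember too that a deletion can score normally with purified proteins and still fail in cells.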